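A plant pathologist would naturally assume that a fungal protein which does nothing when paired with an immune receptor is irrelevant to it. Yet the protein may be a suppressor. Its ability appears only when a third component, the fungal trigger, sets off a response for it to dampen.

A neuroscientist might similarly decide that glucose concentration hardly matters, since cultured neurons survive across a wide range. Add a glycolysis blocker in fixed proportion, however, and more die at the low end, possibly because too little fuel gets through. Both factors reveal their importance in company.

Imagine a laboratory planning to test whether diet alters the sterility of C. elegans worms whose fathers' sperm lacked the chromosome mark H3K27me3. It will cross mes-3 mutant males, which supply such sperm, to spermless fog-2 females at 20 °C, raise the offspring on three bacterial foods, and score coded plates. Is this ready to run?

The plan assumes that one loss will produce its effect unaccompanied. Missing the mark may resemble low glucose, tolerable until something else goes wrong. A protective diet would then be like the suppressor, with nothing to suppress, and all three foods would be written off together.

Neither analogy identifies the worm's second ingredient, whose mechanism is unknown. The reported requirement, still thinly documented, is a mother with one defective mes-3 copy who is also homozygous for temperature-sensitive fem-2. Although fog-2 prevents selfing too, it is not a validated replacement.

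The laboratory should first establish the cross with mes-3/+; fem-2(ts) mothers, feminized at 24 °C, mating and rearing at 15 °C. It should confirm high sterility with unmarked sperm and little with marked sperm, and only then vary the food. Even offspring with a good mes-3 copy are mostly sterile in this cross, so fertility elsewhere points first to mothers or temperature.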